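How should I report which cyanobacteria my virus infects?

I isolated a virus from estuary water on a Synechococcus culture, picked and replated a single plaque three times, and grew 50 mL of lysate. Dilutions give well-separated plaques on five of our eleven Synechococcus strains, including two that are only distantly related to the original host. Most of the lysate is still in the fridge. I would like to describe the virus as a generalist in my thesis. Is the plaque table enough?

A plaque shows that something replicated, but it does not show what. Two unrelated phages can survive three rounds of picking together, and their lysate can plaque on every strain that either infects. Your generalist could be two specialists. How often this happens is not well established, so check the very lysate you assayed.

1. Sequence it and assemble the reads de novo. Inspect every well-covered contig, because keeping only the best one could discard a second genome. Examine reads across suspicious joins to exclude misassembly, and look for mixed bases, since close relatives can collapse into one contig.

2. Measure capsids and tails on many intact particles by electron microscopy. Look for separate size groups before averaging. Measure whole tails, because contracted sheaths can make one phage look like two.

3. If you find two genomes and two particle types, locate each tape measure gene. Its length roughly tracks tail length, so choose the pairing for which tail A / tail B ≈ gene A / gene B. This match is provisional and needs a tail difference clearly larger than your scatter. It cannot distinguish similar tails or tailless phages.

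4. Pick plaques from all five susceptible strains and identify them by genome-specific PCR, with uninfected lawn as a control. Confirm the hosts' identities too, since a partial 16S sequence can match several genera.

5. If the stock is mixed, try separating its members on different hosts, then verify and retest each one.

One genome, one particle type and matching plaques on all five strains would support your claim, although a rare contaminant could escape detection. Until then, write that the plaque-purified lysate formed plaques on those strains and that its purity was not independently confirmed.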